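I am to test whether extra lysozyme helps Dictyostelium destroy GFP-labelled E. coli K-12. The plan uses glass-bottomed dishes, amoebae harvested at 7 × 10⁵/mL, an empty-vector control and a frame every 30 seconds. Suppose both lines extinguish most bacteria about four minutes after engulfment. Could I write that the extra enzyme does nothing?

I would be looking for a gain over a reference that finishes almost as soon as it starts. When a process is already near the quickest that an assay can resolve, improved and ordinary versions give much the same reading. Four minutes is only eight frames, so a useful enzyme might save a frame or two and vanish into the scatter between phagosomes. I could end up dismissing a protein that works.

To see faster killing, I need a slower control. With nonpathogenic Klebsiella, sparse Dictyostelium takes just 3–5 minutes, whereas growth to 2–5 × 10⁶/mL extends the half-life to about 17 minutes without obviously harming uptake. Nobody has established why, so I can only suspect that it holds for E. coli.

I will try control cells alone at 0.7, 2, 3.5 and 5 × 10⁶/mL, looking for the lowest density that gives a median of 15–20 minutes with normal movement and feeding. If one does, I will fix that choice and harvest both lines there before judging the enzyme.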